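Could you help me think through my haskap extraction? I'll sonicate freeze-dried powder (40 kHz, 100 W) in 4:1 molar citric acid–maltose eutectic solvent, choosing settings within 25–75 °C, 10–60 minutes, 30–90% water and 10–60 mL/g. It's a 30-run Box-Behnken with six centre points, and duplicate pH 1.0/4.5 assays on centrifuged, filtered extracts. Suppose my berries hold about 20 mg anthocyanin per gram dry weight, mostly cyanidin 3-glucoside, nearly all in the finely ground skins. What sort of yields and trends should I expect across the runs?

Picture a pigment molecule in a dried, broken skin cell. It has to be wetted, dissolve and diffuse out. At 30% water and 25 °C it meets a syrup that penetrates slowly and damps cavitation, while at 70 to 90% water it can escape within minutes. At 10 mL/g the swollen powder is a thick slurry and holds more pigment back.

Once out, it sits at roughly pH 2 or below, mostly as the stable flavylium ion, and it will survive prompt centrifuging and filtering well. Heat is its main threat. Ten minutes at 75 °C should cost a few percent, and an hour perhaps 10 to 25%, enough to bend the response without erasing it.

In the assay it must lose its colour at pH 4.5, but citric acid travels with it. Most runs need enough dilution to make that harmless. At 30% water and 60 mL/g, however, a roughly 25-fold dilution leaves over 0.1 M acid, which could pull the buffer below pH 4 and understate yield by around a tenth. Check the pH in those dilute, acid-rich extracts and adjust it if needed.

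Plain water might do nearly as well as your wettest solvent, which is mostly dilute acid anyway. That would matter if you claimed a specific eutectic advantage, for which you'd need an acidified water comparison, but it doesn't affect the trends within your range.

As rough estimates, expect 16 to 19 mg/g in the best runs, 13 to 17 at the centre, and 6 to 12 in the viscous, cold or low-volume runs, with 20 as the ceiling. Water content and liquid ratio should give the clearest gains before levelling off. Warmth should help most in viscous mixtures, and time should matter little except for losses when hot. I'd expect a broad optimum around 70 to 90% water and 40 to 60 mL/g, with a short, warm extraction.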